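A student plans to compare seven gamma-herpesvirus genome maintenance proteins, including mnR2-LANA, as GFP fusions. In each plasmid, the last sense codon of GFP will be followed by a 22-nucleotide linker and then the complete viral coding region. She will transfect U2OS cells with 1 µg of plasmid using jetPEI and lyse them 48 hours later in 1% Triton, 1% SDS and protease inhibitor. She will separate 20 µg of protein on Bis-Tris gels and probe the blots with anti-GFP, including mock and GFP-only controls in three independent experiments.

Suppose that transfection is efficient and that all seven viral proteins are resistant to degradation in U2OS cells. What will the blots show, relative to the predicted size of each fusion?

A fusion protein is made only if the second coding region is in the same reading frame as the first. A cloning slip in one plasmid would be an occasional risk, but here the frame needs checking in the design itself. The ribosome finishes the last GFP codon and enters a linker of 22 nucleotides, which is seven codons with one nucleotide left over. That spare nucleotide forms a codon with the A and T of the viral ATG, so the whole viral sequence is read out of frame. All seven constructs share this error.

Translation will continue until the first stop codon in the wrong frame, which typically comes within a few dozen codons. Each product will therefore be GFP (about 27 kDa), seven linker residues and an unrelated tail. Tail length will vary with the gene, and a GC-rich or repetitive stretch lacking stops could give a considerably longer one. The exact sizes can be predicted by translating each plasmid sequence.

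Efficient transfection does not help, and the stability of the viral proteins is irrelevant because they are not part of these products. Any viral protein made by initiation at its own ATG would lack GFP and be invisible to the antibody. The small bands could easily be mistaken for cleavage products, but they will recur in all three experiments regardless of protease inhibitors. She should change the linker to 21 or 24 nucleotides and sequence the junctions before transfecting.

As designed, the blots will show none of the seven intended full-length fusions, including mnR2-LANA. Most lanes will have a band at roughly 28–35 kDa, at or slightly above the GFP-only control and far below the predicted size, possibly faint if the aberrant tail destabilizes it. The mock lane will have no specific band.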